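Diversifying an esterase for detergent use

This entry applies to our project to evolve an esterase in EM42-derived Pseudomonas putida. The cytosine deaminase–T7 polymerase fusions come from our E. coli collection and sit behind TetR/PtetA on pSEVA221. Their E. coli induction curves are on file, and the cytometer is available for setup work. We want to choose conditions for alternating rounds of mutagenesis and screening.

Treat the cassette as always on until tested. In this strain, expect about 1-fold induction despite the low-copy backbone, so the E. coli curves cannot set your dose. This expectation rests on one cassette, lineage and dose. Other labs report mixed results, including working switches with the same name, which makes steps 1 to 3 essential.

1. Put GFP into the exact cassette and backbone, because a related design may behave differently.
2. Run cytometry in both hosts with zero and 0.5 µM anhydrotetracycline at zero, one and two hours. Include empty vector, since uninduced cells may already be bright.
3. Calculate (induced − empty)/(uninduced − empty) from medians. Bright, overlapping peaks and a value near one mean constitutive expression. Titration is worthwhile only if the peaks separate.
4. If control is lost, change or retune the regulator, or variants will keep mutating during screening. For continuous evolution you can keep it, counting mutagenesis from plasmid entry.
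5. Test every additional switch by its functional output, because a repair inhibitor's cassette may also act without inducer.
6. Set mutation load through the enzyme and uracil repair when dosing fails. Lamprey deaminase gives roughly one mutation per selected clone with uracil-DNA glycosylase and dozens without it. Rat deaminase gives about one without it. The inhibitor UGI mimics the deletion. These loads describe loss-of-function clones and are not population averages.
7. Calibrate with pyrF between a T7 promoter and terminator. Divide dilution-corrected counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase-only controls in each repair background, since polymerase itself can raise resistance. Use rifampicin resistance as a rough off-target check.
8. Sequence the target and beyond the terminator, because repair alters strand preference and mutations spread downstream. Validate tandem terminators or a dCas9 roadblock before relying on either.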